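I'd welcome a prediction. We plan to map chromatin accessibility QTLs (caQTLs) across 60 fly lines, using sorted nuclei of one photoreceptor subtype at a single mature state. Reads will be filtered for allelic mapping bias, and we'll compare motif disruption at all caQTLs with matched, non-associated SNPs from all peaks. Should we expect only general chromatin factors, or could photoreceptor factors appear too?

Most people would first ask about reads favouring the reference allele, but your filter addresses that. I looked instead at your use of one test across every peak. Aggregates can shrink an effect when they mix the population that shows it with populations that don't. In whole tissue, other cell types contribute caQTLs and nonfunctional motif matches that weaken a photoreceptor factor's enrichment. That is why such data are tested within each cell type's regions, controls included.

This requires other cell types or states in the sample, and yours has just one. Your peaks already are that cell type's accessible regions, and both SNP groups come from them.

Photoreceptor factors can therefore appear alongside general ones, if enough caQTLs alter their motifs. Run the pooled Fisher's exact test as planned, correct across motifs, and group redundant hits.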